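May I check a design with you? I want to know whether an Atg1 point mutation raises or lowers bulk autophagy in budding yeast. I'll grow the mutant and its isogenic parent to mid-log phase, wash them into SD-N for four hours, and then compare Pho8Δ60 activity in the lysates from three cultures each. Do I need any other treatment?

No, your design will do. An overactive mutant can be hard to spot with this reporter in fed, proliferating yeast, which is where a hydroxyurea arrest is worth adding. In SD-N your cells lack nitrogen and hardly divide, and the usual four-hour assay picks up both increased and reduced autophagy. Harvest the strains in parallel, normalize blank-corrected activity to protein, and include atg1Δ to define background. Go ahead without the drug, and report the mutant's starvation response relative to its parent.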